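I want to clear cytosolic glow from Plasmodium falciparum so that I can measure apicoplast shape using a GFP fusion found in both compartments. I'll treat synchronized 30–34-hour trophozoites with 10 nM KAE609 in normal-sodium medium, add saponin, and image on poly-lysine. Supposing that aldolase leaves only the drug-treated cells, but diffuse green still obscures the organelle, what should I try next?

The usual suspect would be a bad saponin lot, but drug-dependent aldolase release would clear yours.

Look instead at how you know the treatment is strong enough: the evidence concerns a different molecule from the one you need to move. Responses switch on at different input levels, so an amount that satisfies one can leave another apparently impossible. People who tag neighbouring proteins with the enzyme UltraID run into this. A biotin pulse sufficient in cell lines can yield nothing in primary T cells, possibly through competition for biotin, whereas a larger, longer one works.

Your fusion may just be harder to release than aldolase. Stop at 10 nM and you could decide that it is anchored to something, or discard a usable line.

Try 1 µM KAE609 for two hours, alongside vehicle and 100 nM. A cytosolic enzyme can partly remain at 100 nM after aldolase has gone, yet leave completely at 1 µM. Why is unknown, but apicoplast and mitochondrial fluorescence can survive that dose. Add saponin directly to 0.05% without washing out the drug, wash twice in PBS, and image unfixed within about 15 minutes. Include an independent apicoplast marker, which should coincide with the remaining green, and compare its outline in untreated and extracted cells before measuring, because the treatment is not known to preserve shape.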